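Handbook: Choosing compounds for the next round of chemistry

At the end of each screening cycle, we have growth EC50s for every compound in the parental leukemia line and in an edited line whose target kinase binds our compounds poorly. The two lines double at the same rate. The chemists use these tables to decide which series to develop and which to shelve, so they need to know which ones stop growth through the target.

A resistant gatekeeper mutant can lose half its activity while cells grow normally, apparently by leaning on another kinase. Compounds that also inhibit this backup may show no resistance, or even hypersensitivity. Before shelving a series:

1. Compare drug-free mutant and wild-type substrate phosphorylation per amount of enzyme, because growth can hide weakness.
2. Plate a selective backup inhibitor on both lines, because mutant hypersensitivity suggests increased reliance.
3. Plate a second target inhibitor that the mutant enzyme resists and that spares the backup, because compensation predicts no hypersensitivity here.

Evidence for compensation is limited. If your plates show this pattern, mark the series unresolved.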